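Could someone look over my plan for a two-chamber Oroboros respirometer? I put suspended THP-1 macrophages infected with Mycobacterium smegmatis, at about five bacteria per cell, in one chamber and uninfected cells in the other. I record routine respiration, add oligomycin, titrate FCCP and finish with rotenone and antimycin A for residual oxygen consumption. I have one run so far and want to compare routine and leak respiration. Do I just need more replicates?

You also need runs in which the cells never see FCCP. Heavily infected macrophages can respond to uncoupler followed by those inhibitors with increased non-mitochondrial oxygen use, probably an oxidative burst. Your residual rate would then overstate the background present earlier. Subtracting it shrinks routine and leak respiration, and makes both negative if it exceeds the initial flux. Replication cannot remove that bias.

Split one washed, infected suspension between the chambers. Run your sequence in the first. In the second, match every FCCP addition with the same volume of solvent, keeping everything else identical. Express flux per million cells and check that the chambers agree before the titration.

Use the solvent chamber's lowest stable flux after rotenone and antimycin A as the residual. Subtract it from the initial flux for routine respiration and from the oligomycin flux for leak. Give uninfected cells their own paired runs, since infection itself can raise the residual.

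The evidence is slim and comes from plate assays, so let your chambers decide. If both consistently finish at the same flux, your original subtraction is fine.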